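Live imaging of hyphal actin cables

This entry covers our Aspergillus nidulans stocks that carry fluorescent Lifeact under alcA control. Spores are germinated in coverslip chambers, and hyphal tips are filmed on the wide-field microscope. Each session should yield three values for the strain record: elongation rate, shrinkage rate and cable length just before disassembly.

1. **Make minimal medium with 2% threonine and 0.01% glucose as the carbon sources.** Pairing inducer with a little repressor holds expression below the glycerol level. Glycerol, the customary choice, yields enough Lifeact to stabilize cables and cut elongation to about a sixth of normal.
2. Pipette the glucose from a stock, because the amount matters. At 0.1% the signal nearly vanishes, and with none, tips swell and actin forms stable meshes.
3. Incubate overnight at 28°C and film in the same medium. Standardize inoculum, volume and timing, since glucose consumption may alter expression.
4. Test nearby glucose levels for each new strain. Keep the dimmest trackable condition, as the recipe has limited support and may leave some stabilization.
5. Capture frames every 100–200 ms for 30–60 s to resolve each phase. For cables in focus, divide length change by time, separately for growth and shrinkage.
6. Look for lengths of 2–5 µm and rates around 0.4–0.6 µm/s. Confirm with a separate alcA-driven GFP-tropomyosin strain on 2% glycerol, which gives that marker its native level.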